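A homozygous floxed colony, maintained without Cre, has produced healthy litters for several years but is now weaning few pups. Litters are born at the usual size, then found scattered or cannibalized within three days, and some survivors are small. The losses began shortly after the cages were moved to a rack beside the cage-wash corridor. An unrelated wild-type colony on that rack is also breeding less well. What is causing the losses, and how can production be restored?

The likeliest cause is noise, vibration and traffic from the cage wash, which make dams neglect or kill their pups. The timing, normal litter sizes and struggling wild-type neighbors all point to the location rather than the floxed allele.

Move the breeders to a quiet rack away from doors, ideally their old spot, shifting dams with newborns only if they are already losing pups. Give each cage 8 to 10 g of nesting material, a shelter and breeder chow. Avoid cage changes from about two days before birth until five days after, and check for milk spots through the cage wall.

Ask the facility to log sound (including ultrasound), vibration, temperature and overnight light at that rack, since drafts or corridor light could contribute and may need only a door seal or light shield. Check the water supply too, because poor flow reduces lactation.

Expect improvement within one or two litters. Meanwhile, set up fresh pairs aged 8 to 12 weeks in the quiet location and compare pups born with pups weaned. Recovery in moved cages ahead of any still awaiting space would support the diagnosis. If losses continue, or you see diarrhea or sick adults, ask the vet for necropsies and pathogen testing. Should the line become precarious, foster newborns onto a calm CD-1 dam and freeze sperm.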